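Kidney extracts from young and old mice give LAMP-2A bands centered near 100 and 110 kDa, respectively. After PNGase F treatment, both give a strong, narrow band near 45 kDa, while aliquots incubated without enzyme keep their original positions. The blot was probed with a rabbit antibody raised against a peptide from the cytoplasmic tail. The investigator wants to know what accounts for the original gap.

A band requires antibody binding, and its position reflects the molecule bound. The first condition can fail with clone GL2A7, whose mouse LAMP-2 signal is expected to vanish after PNGase F. Findings on that clone are limited and vary between laboratories, so its users should compare mock and digested aliquots themselves.

This antibody, however, binds the cytoplasmic tail, which has no N-glycans for the enzyme to remove. The digested protein is plainly visible, and the ordinary derivation applies.

Write the apparent mass approximately as M = P + O + N, where the terms represent polypeptide, O-glycans and N-glycans. Complete digestion leaves D = P + O, so N = M − D.

With about 390 mature residues at 0.11 kDa each, P is roughly 43 kDa, consistent with the observed product. Subtraction gives N as about 55 kDa in young kidney and 65 kDa in old kidney. These are apparent masses, since glycans distort migration. Because D is the same in both, the original gap reflects different N-glycosylation.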